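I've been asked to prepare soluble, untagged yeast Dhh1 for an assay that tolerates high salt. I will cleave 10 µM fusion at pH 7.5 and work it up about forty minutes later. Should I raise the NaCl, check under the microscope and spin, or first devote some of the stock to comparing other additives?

This involves a pause with protein packed into droplets, and unstabilised material can change as it stands. Condensates get harder to dissolve over a day, probably by rearranging. With Edc3 or Pat1 there is the further trouble that salt fails even on young droplets, so the spin throws the protein away. Those two call for an arginine screen within the first hour.

For me to lose my protein that way, the droplets would have to be old or inherently salt-resistant. Mine will be under an hour old, and they are Dhh1, whose condensates sodium chloride does disrupt. The assay has no objection to salt either. I'll raise the NaCl, see that the droplets have gone, spin and use the supernatant that day, without an additive screen.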